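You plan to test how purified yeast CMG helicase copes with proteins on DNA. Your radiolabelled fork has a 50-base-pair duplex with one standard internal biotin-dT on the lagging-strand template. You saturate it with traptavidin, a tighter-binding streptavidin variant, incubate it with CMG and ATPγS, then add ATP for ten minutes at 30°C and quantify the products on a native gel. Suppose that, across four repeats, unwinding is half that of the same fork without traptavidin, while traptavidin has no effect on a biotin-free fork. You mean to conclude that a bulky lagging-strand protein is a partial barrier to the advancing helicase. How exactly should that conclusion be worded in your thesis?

The measured quantity is the fraction of forks unwound after ten minutes. It combines loading, initiation, passage through the duplex and final strand separation, whereas the proposed conclusion assigns the whole loss to one step and attributes it to bulk.

Several alternatives can be set aside. The biotin-free control excludes general inhibition by traptavidin or its buffer. Biotin-dT is present in both arms of the main comparison, so the modification alone is not responsible. Saturation makes both an unoccupied subpopulation and bridging of forks by one tetramer unlikely. Four repeats address scatter, although they cannot identify a mechanism.

Loading is less easily dismissed, because traptavidin is already bound when CMG arrives. CMG threads onto the leading-strand tail, so a protein well inside the duplex may leave this step untouched, but one near the junction could interfere. The biotin-free fork cannot test such a local effect.

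The least examined assumption is that traptavidin acts simply as an obstacle. CMG encircles the leading-strand template and largely excludes the other strand, so size alone need not stop it. A standard biotin-dT linker, however, holds a large protein close to the helix, where it might contact both strands and make the neighbouring base pairs harder to open. A helicase indifferent to lagging-strand bulk would then still give less product, with every control looking normal. Such stabilisation is unproven, but it requires nothing unusual and nothing here excludes it. The same protein on a longer tether might have no effect, so the result cannot be extended to bulky proteins generally.

The thesis should read: "Traptavidin prebound to an internal lagging-strand biotin-dT reduced unwinding by yeast CMG by about half in a ten-minute assay. This is consistent with a partial barrier to advance, but the assay does not distinguish steric obstruction from local duplex stabilisation or reduced productive loading." Confidence in the reduction is high, while its attribution to bulk remains uncertain.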